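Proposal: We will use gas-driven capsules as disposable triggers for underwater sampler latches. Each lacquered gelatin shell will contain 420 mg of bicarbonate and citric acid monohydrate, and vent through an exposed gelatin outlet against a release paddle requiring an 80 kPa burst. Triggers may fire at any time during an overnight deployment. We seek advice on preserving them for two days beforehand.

Review: The design treats burst pressure as a constant, although the part that bursts is wetted from launch. A restraint that erodes over time yields to less force when that force develops slowly, so the preservation method must be judged by its effect on speed.

Drying the acid would be the conventional choice, but its bound water helps produce the gas. Expect a drop of around 60%, probably from longer softening of the outlet. That would likely leave the latches shut and the samples uncollected.

Please specify undried monohydrate, protected by dry air. Mixing, filling, sealing and foil pouching should all take place at 15–19% relative humidity, with the heat-sealed pouches kept at room temperature and free of desiccant. Require at least five fresh and five stored triggers to exceed 80 kPa before deployment.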